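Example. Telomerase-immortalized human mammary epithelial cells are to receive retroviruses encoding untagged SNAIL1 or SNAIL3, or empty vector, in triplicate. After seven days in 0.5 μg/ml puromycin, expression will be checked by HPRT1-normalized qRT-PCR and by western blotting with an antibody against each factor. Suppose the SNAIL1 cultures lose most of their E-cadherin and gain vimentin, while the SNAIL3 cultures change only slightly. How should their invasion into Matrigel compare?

Each factor is detected with its own antibody, so equally dark bands need not mean equal amounts of protein. That would matter if we were ranking potency per molecule. Here, however, we are predicting how these particular cultures behave, and their markers already tell us how far each has moved towards a mesenchymal state, whatever dose produced it.

Losing most E-cadherin loosens the junctions that hold epithelial cells together, and gaining vimentin indicates a broader programme that usually includes greater motility and matrix degradation. Both proteins are untagged, so their N-terminal repression domains are intact, and all cultures have undergone the same infection and selection.

The SNAIL1 cultures should therefore invade Matrigel clearly more than the SNAIL3 cultures, which should be close to, or slightly above, the empty-vector controls. With equal numbers seeded in coated transwells, more SNAIL1 cells should reach the underside. In three-dimensional culture, they should form protrusive, scattered colonies while SNAIL3 colonies stay mostly compact. The markers predict this order, though not the fold difference.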